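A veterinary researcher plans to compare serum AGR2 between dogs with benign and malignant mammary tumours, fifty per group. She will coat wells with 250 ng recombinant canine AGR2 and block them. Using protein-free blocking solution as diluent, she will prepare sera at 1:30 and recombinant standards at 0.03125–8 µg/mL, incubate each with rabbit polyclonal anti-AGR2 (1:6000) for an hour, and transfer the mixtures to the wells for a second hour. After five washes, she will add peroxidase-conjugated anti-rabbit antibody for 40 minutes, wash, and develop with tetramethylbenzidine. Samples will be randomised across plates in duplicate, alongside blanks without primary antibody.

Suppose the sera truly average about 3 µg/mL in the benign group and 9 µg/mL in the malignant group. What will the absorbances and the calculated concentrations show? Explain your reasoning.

Let's follow the antibody. AGR2 in solution occupies it during preincubation, leaving less to bind the coated well, so more AGR2 means less colour. At 1:30, our sera contain about 0.1 and 0.3 µg/mL, both within the standard range.

Now suppose we got the wrong answer despite good curves, duplicates and blanks. Working backwards, we reach the one thing those controls don't test: samples contain dog serum, while standards don't. If serum hindered primary antibody binding, we would read the lost signal as extra AGR2, and blanks without primary would still look clean.

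How large would that effect need to be? To erase a threefold difference, it would have to overwhelm specific competition or differ systematically between groups. We have only about 3% serum at most, in blocked wells, and five washes remove it before the conjugate arrives. A modest bias shared by both groups is plausible, but a lost or reversed difference is unlikely. Spike recovery and dilution parallelism would measure any such bias.

We might also wonder about sitting towards the low end of the curve. Our means are roughly three and ten times the lowest standard, though, and any serious flattening there would be visible in the standards themselves.

So we expect lower absorbances in the malignant group and higher absorbances in the benign group, though not in a threefold ratio, because the curve is sigmoidal. Reading from that descending curve and multiplying by 30 should give roughly 3 µg/mL for benign and 9 µg/mL for malignant tumours.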